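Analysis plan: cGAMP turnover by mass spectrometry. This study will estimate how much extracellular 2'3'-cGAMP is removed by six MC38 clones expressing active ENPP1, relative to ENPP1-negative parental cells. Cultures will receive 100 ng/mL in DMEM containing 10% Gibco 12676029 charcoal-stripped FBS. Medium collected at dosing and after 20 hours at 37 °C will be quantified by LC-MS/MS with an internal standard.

The outcome will be the fraction remaining, calculated as final concentration divided by starting concentration. Parental wells are expected to give a value near one. This dose persists overnight on those cells in this serum, regardless of the instrument used afterward. Preparing extracts for trace amounts, on the assumption that serum destroys cGAMP, could overshoot the calibration range.

Parental and cell-free samples will therefore first be prepared so that 100 ng/mL in the medium falls near the middle of that range. Clones with active ENPP1 degrade cGAMP and will also be injected at lower dilution.

The serum lot will first undergo the same incubation in replicate wells containing neither cells nor inhibitor, alongside serum-free wells. It passes if neither group declines by more than the variation among replicates. Passing establishes suitability without identifying stripping as the reason. A decline in both groups will prompt a review of handling and quantification, while a decline confined to serum will disqualify the lot. An accepted lot will be used throughout, with no protective inhibitor or serum starvation.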